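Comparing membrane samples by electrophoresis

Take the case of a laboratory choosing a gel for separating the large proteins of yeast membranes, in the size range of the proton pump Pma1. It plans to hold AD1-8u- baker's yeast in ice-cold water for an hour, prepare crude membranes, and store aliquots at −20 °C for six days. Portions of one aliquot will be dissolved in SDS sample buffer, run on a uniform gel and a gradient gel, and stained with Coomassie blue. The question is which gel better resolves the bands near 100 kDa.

Whether a sample has been stored suitably depends on what will be measured. In crude AD1-8u- membranes, an hour of cell starvation in ice-cold water followed by a few days at −20 °C leaves no detectable Pma1 ATPase activity at pH 7.5. Anyone measuring that activity must harvest without starvation and use the membranes unfrozen.

In this example, the sample goes into SDS. The detergent unfolds the proteins, the gel separates them by size, and the dye binds them whether or not they were active beforehand. No step requires ATP hydrolysis. Both gels also receive the same material, so its history cannot favour one over the other. Frozen aliquots serve perfectly well, and a fresh preparation would add nothing to the decision.

The usual procedure therefore applies. Thaw and mix an aliquot, measure its protein content, and dissolve it in sample buffer. Load equal amounts on each gel beside the same size markers, then run and stain the gels. Adopt the one that gives the sharper, better separated bands around 100 kDa.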